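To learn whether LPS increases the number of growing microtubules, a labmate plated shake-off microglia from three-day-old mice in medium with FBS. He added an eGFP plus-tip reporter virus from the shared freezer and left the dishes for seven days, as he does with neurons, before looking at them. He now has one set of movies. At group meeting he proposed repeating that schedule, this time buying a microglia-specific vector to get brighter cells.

He can probably skip both the special purchase and five days of waiting. Standard AAV-DJ transduces such cultures readily, even with a single-stranded genome. He should use it with a CBh promoter, give each dish 50,000 vector genomes per cell, and stimulate and image at 48 hours. The cells should be uniformly dim, which favors plus-tip tracking, and virus alone should not measurably induce inflammatory genes. This has not worked equally well everywhere, so he should confirm day-two comets and a quiet virus-only qPCR baseline in spare dishes first.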